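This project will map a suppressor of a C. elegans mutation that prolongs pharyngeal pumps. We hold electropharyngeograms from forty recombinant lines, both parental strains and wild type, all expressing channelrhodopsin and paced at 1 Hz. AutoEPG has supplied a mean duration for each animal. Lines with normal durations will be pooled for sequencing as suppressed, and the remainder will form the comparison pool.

Pool assignment will wait until the traces have been rescored. The usual E-to-R interval ends at corpus repolarization, so a line whose terminal bulb still contracts for too long could enter the suppressed pool and blur the mapping signal.

The primary phenotype will be t(r) − t(E), where r marks terminal bulb repolarization. After excluding five pumps at the start of each train, a scorer unaware of genotype will mark r manually as the small, repeated deflection following R in the same direction. The search will extend to the next pump. Unclear spikes will remain missing, with no substitution of R, and each line's scorable fraction will be reported. Animal means will be compared with wild type and both parents, with E-to-R and R-to-r listed alongside.

This choice reflects the ability of nemadipine-A, an L-type antagonist, to lengthen paced wild-type pumps mainly after R. Support is limited and varies between laboratories. We will therefore verify apparent suppression by video, timing the grinder from first movement to maximal displacement, before pooling DNA.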